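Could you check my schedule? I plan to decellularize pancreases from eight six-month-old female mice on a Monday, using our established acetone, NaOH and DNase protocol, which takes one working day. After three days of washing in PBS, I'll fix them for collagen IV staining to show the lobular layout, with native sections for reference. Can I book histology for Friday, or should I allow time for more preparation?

The timing depends on whether the structure you want to see will stay up once it is emptied. A matrix that relies on its cells for support can cave in without them. That is probably why embryonic and newborn pancreas collapses even in dilute NaOH, and why it needs a brief crosslink beforehand, 5 minutes in 5 mM EDC.

That problem requires immature matrix, however. Crosslinking already matters less two weeks after birth, and at six months your animals have the mature tissue for which ordinary protocols are designed.

You needn't set aside time for a stabilizing step or its optimization. Decellularize all eight on Monday, wash until Thursday, fix them that evening, and book histology for Friday.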